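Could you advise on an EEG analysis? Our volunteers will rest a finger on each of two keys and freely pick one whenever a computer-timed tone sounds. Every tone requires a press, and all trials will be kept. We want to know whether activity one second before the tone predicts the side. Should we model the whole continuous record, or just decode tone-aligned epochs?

Looking backward from an event can reward a signal merely for changing slowly. That requires the signal to help determine which moments get analysed. With self-timed presses, states that lead nowhere are dropped, and the apparent lead can be just the relaxation time. Those designs need action-independent windows and a null with matching dynamics.

Your computer picks the moments without consulting the brain, and each one yields a choice, so that selection is absent. If a lingering state predicts the key, it is making a real forecast. Use the tone-aligned epochs, with the ordinary causal filtering, held-out blocks and permutation test.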